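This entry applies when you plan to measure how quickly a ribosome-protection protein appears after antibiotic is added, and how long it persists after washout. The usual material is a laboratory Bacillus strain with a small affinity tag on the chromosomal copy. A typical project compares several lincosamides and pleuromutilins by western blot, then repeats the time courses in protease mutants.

1. Measure MICs for parent, tagged strain and knockout together on every planned drug, using replicated twofold series that bracket all three. Analogues are not interchangeable: C-terminal His6 on B. subtilis VmlR reduces the retapamulin MIC about eightfold without shifting tiamulin's. The loss might reflect either reduced protein levels or a worse fit on the ribosome.

2. Calculate the parent/tagged and tagged/knockout MIC ratios. These separate what tagging removes from what the protein still provides.

3. For intermediate strains, compare transcript induction with the parent's at a few subinhibitory doses. Residual resistance is no proof of faithful regulation.

4. Choose each drug's exposure from growth and 30-minute blots of the tagged strain, since a dose that is mild for the parent can inhibit it.

5. Assign the tagged strain as the control for protease mutants, so that its deficit is not blamed on them.

6. Decide before starting time courses. Try a redesigned tag, and return to step 1, if resistance nears the knockout's, induction differs or you need full activity from a weakened construct. Keep a strain that matches the parent throughout, and give a clearly protected, normally induced one the first attempt.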